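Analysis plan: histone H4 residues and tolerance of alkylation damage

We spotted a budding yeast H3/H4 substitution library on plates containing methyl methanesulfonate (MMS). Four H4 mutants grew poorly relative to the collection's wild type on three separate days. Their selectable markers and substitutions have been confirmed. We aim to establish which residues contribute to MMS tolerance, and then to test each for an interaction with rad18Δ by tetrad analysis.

The four hits will be treated as leads. Repeat platings share any changes that a stock has acquired, and a diploidized stock still mates and retains its markers.

**Entry to crosses.** DNA content will be measured by flow cytometry against haploid and diploid standards. Diploid stocks will not be crossed, because the resulting triploids give dead spores that could be scored as synthetic lethality.

**Strains for the primary analysis.** Regardless of stock ploidy, each marked allele will be integrated into a fresh haploid with one H3-H4 locus intact and the other replaced by a different marker. Transformants that exchange markers will be verified by flanking PCR and sequencing. The second locus deletion will then be crossed in. Wild-type controls will be constructed identically. Three independent isolates per allele will be checked for ploidy, frozen promptly, and spotted with and without MMS.

**Decision rule.** Sensitivity may disappear or intensify after reconstruction. We will assign it to a substitution, and proceed to rad18Δ crosses, only if it recurs across isolates and segregates with the allele. Otherwise, we will report it as a property of the library strain.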